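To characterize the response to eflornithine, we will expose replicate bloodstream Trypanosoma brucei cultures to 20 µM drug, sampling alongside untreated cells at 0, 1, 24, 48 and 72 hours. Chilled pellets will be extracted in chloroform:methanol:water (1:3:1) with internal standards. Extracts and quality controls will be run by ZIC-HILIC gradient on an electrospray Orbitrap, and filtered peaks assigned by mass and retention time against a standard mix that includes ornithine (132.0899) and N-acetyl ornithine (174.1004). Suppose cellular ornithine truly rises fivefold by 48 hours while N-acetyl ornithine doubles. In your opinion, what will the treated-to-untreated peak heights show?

N-acetyl ornithine can lose ketene (42.0106) in the electrospray source, giving an ion with exactly the mass of protonated ornithine, so one compound could in principle supply both signals. However, such a fragment forms after chromatography and appears at its parent's retention time. On ZIC-HILIC, basic ornithine is retained considerably longer than its acetylated derivative, and both standards are available to confirm this. Any fragment, or any adduct running the other way, would therefore fall at the wrong retention time. Merging the signals would require coelution, which is unlikely here.

Peak heights also depend on how much material is extracted. Eflornithine slows growth, so equal culture volumes would contain fewer treated cells by 48 hours, understating both increases. The usual practice of pelleting equal cell numbers handles this, whereas internal standards alone would not. Ion suppression could shift the ratios somewhat, but similar extracts should suppress similarly, and erasing a fivefold rise would take an 80% signal loss specific to treated samples.

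For equal cell numbers, the 48-hour treated-to-untreated ratios should be about five for ornithine and about two for N-acetyl ornithine, in two separate peaks. Each ratio is meaningful, although the compounds' heights cannot be compared with each other as concentrations without calibration.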